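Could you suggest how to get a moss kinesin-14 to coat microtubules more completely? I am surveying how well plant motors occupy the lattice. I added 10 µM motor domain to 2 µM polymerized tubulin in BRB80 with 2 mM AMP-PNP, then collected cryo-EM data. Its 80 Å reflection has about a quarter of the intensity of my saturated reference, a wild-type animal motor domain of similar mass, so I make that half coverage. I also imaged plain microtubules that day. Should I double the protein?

Your lattice may already be full. Taking the square root of intensity assumes that both motors sit equally still, and about 15 Å of root-mean-square axial movement would cause the same drop with no heads missing. I would proceed as follows.

First, look for a shaggy fringe in the micrographs, which suggests attached but disordered heads.

Next, and most importantly, measure how much material lies outside the wall. Align and sum segments from intact filaments, however bare they look. Collapse each sum along its axis and scale the profiles to tubulin, keeping protofilament number and defocus comparable. Integrate over a generous outer band, since smearing lowers peak height. Subtract the plain microtubule value from both the moss and reference values, then divide moss by reference. A ratio near one with your weak reflection means a complete but disordered coat, which more protein is unlikely to sharpen.

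Finally, spin the motor with and without microtubules in your imaging mixture and compare the pellets. The density ratio is provisional and can undercount very mobile heads. Raise the concentration if both measurements show sparse binding.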